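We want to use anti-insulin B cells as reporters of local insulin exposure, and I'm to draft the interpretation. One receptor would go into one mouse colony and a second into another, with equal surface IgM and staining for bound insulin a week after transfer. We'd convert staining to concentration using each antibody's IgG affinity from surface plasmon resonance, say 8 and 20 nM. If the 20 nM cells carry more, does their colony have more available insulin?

This amounts to calibrating a sensor in one physical form and deploying it in another. If its response changes along the way, a difference between sensors gets read as a difference between their surroundings.

My calibration belongs to soluble IgG, and my sensors are membrane receptors. At low nanomolar insulin, the nominally weaker of two such clones can end up holding considerably more. That is known from very few antibodies, with human insulin, and remains unexplained, so I can't assume it for this pair in mice. Nor can I exclude it. Two colonies with identical insulin could give just the proposed result, and my conversion would exaggerate the false difference.

I therefore couldn't draw that conclusion. Soluble affinity can misrank B cell receptors even when expression is equal and the antigen monomeric, so each reporter needs its own curve on cells. I'll titrate mouse insulin from 0.1 nM to saturation, detecting it with a noncompeting antibody in a fixed surface immunoglobulin gate, with a nonbinder for background. Washes will be timed to match the tissue preparation, and a competitor chase will give each receptor's half-life. Then I'll put the receptor with better occupancy at physiological insulin into both colonies, and read its staining against its own cellular curve.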